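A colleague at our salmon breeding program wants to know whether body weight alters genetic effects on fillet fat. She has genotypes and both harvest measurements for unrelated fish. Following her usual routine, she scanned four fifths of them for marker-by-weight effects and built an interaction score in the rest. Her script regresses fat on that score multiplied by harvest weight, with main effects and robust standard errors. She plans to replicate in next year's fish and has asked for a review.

The product term needs changing. Weight is heritable, and fatness could plausibly modify the genetics of growth. In that case weight includes a genetic value g multiplied by fat. The scan collects g's markers, so her product holds approximately g²×fat, placing the outcome on both sides of the regression. Robust errors leave this inflated coefficient untouched, and next year's fish would reproduce it.

I recommend adding an ordinary additive scan of weight in the discovery fish. The resulting score, S_weight, does not carry g×fat. After standardizing traits and scores, and checking that S_weight predicts weight in the held-out fish, she should test the product in:

fat ~ S_add + measured weight + S_int + S_int×S_weight + covariates.

Here S_add and S_int use the main and interaction effects from her existing scan. She should then redo both scans and the test with weight as the outcome, correcting for two directions.

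This sacrifices power, so she should simulate interactions on her genotypes before interpreting a null. Even a clear one-way result shows directional asymmetry without establishing causation.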